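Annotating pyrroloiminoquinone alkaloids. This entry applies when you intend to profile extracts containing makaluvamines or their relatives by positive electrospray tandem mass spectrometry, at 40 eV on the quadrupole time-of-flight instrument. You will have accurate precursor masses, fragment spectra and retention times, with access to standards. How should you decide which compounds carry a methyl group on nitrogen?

1. Never decide from methyl loss alone. With this setup, makaluvamine I, which contains no methyl, loses •CH₃ (15.0235 Da) and CH₄ (16.0313 Da).
2. Calibrate and measure mass bias on known compounds. You must distinguish its fragments at m/z 173.058 and 172.051 from 173.071 and 172.063, which would indicate NH and •NH₂ loss.
3. Run a methyl-free and an N-methyl standard, such as makaluvamines I and A. Use a corresponding pair for each other class, since the reach of this behaviour is unsettled.
4. Compare the pair to learn what the loss is worth. If the methyl-free standard shows either loss, or neither standard does, disregard it as evidence. If only the methylated one does, treat it as support requiring independent confirmation.
5. Assign compounds by precursor formula plus a reference-spectrum match. The formula reveals an extra CH₂, while the match ties it to a known compound.
6. Where methyl loss stands alone, record N-methylation as unassigned, so that nobody inherits a guess as an identification.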